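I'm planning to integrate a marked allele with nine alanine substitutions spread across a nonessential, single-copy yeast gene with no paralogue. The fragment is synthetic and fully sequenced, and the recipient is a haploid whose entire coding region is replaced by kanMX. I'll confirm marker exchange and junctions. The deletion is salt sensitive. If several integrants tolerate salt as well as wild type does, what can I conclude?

Best answer. This resembles a design in which widely spaced mutations go missing while the marker lands correctly. That loss probably depends on recombination or repair against an unmutated copy. In a heterozygous deletion diploid, the other chromosome offers one, and a partly restored allele can pass for a harmless mutant.

Your recipient offers none. It is haploid, the whole coding region is gone, and no related gene could supply the original codons. The incoming fragment is the only source of that sequence.

Go ahead with your usual confirmation, and spot the integrants beside the wild-type and deletion strains on the same salt plates. If they match wild type while the deletion struggles, conclude that the original residues at those nine positions are unnecessary for growth at that salt concentration.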